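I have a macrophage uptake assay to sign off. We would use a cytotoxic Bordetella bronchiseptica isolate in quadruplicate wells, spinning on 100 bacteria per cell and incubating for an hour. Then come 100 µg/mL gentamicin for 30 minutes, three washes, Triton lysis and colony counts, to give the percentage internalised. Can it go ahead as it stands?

Nothing in the final count distinguishes "in" from "on". Whenever adjacent places are merged, one gets credit for the other's occupants. I remember this from microscopy, where a protein on the rim of a clathrin-coated pit can seem to belong to a different membrane pit beside it.

For us, the plates would give no warning: adherent bacteria that survive the drug would simply raise the percentage. Since the true figure can be 0.01%, they could supply most of it.

I can't sign yet. We've borrowed an enteric dose, and this organism may need ten times more, about 1 mg/mL, in so short a step. I'll verify that for our isolate by giving the whole inoculum 0.25 to 2 mg/mL for 30 minutes without cells, washing and plating all of it. The lowest dose with consistently no colonies goes into the protocol. The spin comes out, because it hastens injury and injured macrophages admit gentamicin.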